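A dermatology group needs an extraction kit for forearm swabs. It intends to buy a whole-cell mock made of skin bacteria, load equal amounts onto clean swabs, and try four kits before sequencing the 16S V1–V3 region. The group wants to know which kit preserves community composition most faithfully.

For any genus, observed share is proportional to expected share × M × K × P. Here M represents any difference between the material and its calculated composition, K is extraction recovery, and P covers PCR and analysis. Expected share is cell number times 16S copy number, normalized across the community.

Dividing observed by expected leaves the product of M, K and P, apart from a scaling constant. Calling that kit error assumes the other two factors are negligible.

That assumption deserves testing. With V4 sequencing, ATCC's 20-strain cell mock gives several times too much *Bacillus* with some kits, in one lot at any rate. The excess persists across methods that handle Zymo's cell mock fairly well. Whether the skin mock has a comparable mismatch must be checked directly.

Repeating one mock preserves M, so replication cannot supply that check. Add another supplier's whole-cell mock, extract duplicate swabs of each with all four kits, and compare the genus ratios.

The group should make its working choice from both mocks, unless all four kits grossly misrepresent one in the same way. It should then record that mismatch and buy the kit that comes closest on the other.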